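Sec22b knockdown is meant to tell immunologists whether dendritic cells need deliveries from the endoplasmic reticulum to present antigen. I read that it can also nearly eliminate endosomes containing IRAP, an enzyme that presentation uses, perhaps by misrouting it. How much of the defect belongs to the intended route is therefore uncertain.

The S94A variant of the transcriptional regulator YAP is a firmer example. Chosen for its inability to bind TEAD, it also associates poorly with SRF. A mammary response that needs SRF can thus look dependent on TEAD. Each tool is known by one of its effects, and the other goes uncounted.

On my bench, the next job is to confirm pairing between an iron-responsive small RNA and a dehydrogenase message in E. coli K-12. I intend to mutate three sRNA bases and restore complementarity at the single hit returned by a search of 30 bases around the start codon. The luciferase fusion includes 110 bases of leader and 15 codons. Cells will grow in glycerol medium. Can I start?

I've been describing my mutation by its intended effect, too. When a component has several partners, damaging it can cost them all. Here the sRNA segment is the component, the known hit is TEAD, and an SRF could lie in the leader that my search skipped. The analogy can't tell me that one exists. If it does, and repression needs both, my repair would be incomplete and I'd wrongly call the regulation indirect.

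I need to search first, since one stretch of sRNA can bind two places on an mRNA. I'll take 10–15 bases around the mutation and check the whole leader and those codons, by software with the known hit masked and by eye, allowing wobble. If nothing appears, I proceed. Otherwise I'll compensate the sites separately and jointly, and measure each fusion with both sRNAs against its own empty vector. Until then, neither failed rescue nor lingering wild-type repression would exclude my site.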